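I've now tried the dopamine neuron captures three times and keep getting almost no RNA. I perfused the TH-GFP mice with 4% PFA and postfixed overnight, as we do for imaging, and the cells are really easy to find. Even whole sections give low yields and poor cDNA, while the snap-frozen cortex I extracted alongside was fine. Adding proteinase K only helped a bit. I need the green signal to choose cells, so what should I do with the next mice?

Try preserving the next brain with sucrose and no fixative. Overnight PFA has almost certainly crosslinked the RNA into the tissue. Poor whole sections put the problem upstream of capture, and the good cortex shows that your reagents work. Snap-freezing alone usually leaves GFP faint, but sucrose keeps bright cells identifiable without the RNA losses that even moderate fixation causes.

Perfuse with 20 ml of cold PBS, then 20 ml of 20% sucrose in PBS. Cryoprotect overnight in RNase-free 30% sucrose at 4°C, and freeze in −40°C isopentane. Cut 8 µm sections onto glass slides for infrared capture, or membrane slides for UV cutting, and keep them at −80°C for at most two days. Move them straight into 70%, 95%, 100% and 100% ethanol for a minute each, then xylene twice for five minutes. Vacuum dry for at least an hour and collect within three hours at low humidity. Pool a few hundred neurons and extract with a micro column kit.

Pilot this on one mouse, since your TH-GFP line may not be bright enough. Check GFP on the capture scope after complete drying, then check whole-section yield, RNA integrity (aim for a RIN above 8) and Th qPCR before picking any cells.

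If the cells are too dim, perfuse with about 20 ml of fresh 2% PFA and postfix a 2 to 3 mm slab for no more than an hour on ice before the sucrose. Proteinase K digests protein but leaves formaldehyde adducts that block reverse transcription, so use an FFPE kit with heat. Start with an hour of digestion at 56°C, then 15 minutes at 80°C in the kit buffer, followed by DNase. Aim for DV200 (the percentage of RNA over 200 nucleotides) above 50%, and use random priming, with qPCR amplicons under about 100 bases or a library kit meant for degraded RNA. Try the same extraction on your old sections, as some may be salvageable.

If that still fails, snap-freeze and identify the neurons with a rapid TH immunostain on acetone- or ethanol-fixed sections, using concentrated antibody and RNase inhibitor for a few minutes. This also avoids the TH-negative green cells found in some TH-GFP lines.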